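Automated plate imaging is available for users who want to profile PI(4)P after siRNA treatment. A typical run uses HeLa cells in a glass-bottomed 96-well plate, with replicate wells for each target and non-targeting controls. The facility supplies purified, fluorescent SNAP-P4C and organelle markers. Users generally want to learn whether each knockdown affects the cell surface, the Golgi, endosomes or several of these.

1. Assign one staining protocol to the whole plate. Separate digitonin and saponin wells are necessary for antibodies, but this probe shows all three pools together. Splitting doubles the wells and prevents within-cell comparisons.
2. Dispense 4% paraformaldehyde with 0.2% glutaraldehyde at 37°C, then leave for 20 minutes at room temperature to preserve membranes.
3. Rinse, then neutralize leftover aldehyde with 50 mM ammonium chloride for 20 minutes.
4. Set the plate on ice and wash cold. Add 500 nM probe with 0.5% saponin and 5% BSA for 45–60 minutes, which stains, permeabilizes and blocks at once.
5. Wash three times cold. Secure the probe with 2% paraformaldehyde for 10 minutes on ice and 10 on the bench, then quench and rinse.
6. Segment all three compartments by their markers, since they share the lipid channel. Normalize background-corrected intensities to control wells.
7. Include separate wells given GSK-A1 (surface), PI4KIIIβ-IN-10 (Golgi) and PI-273 (endosomes and some Golgi) at 100 nM for 30 minutes before fixing. Quantitative validation is limited, so verify that each readout falls.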